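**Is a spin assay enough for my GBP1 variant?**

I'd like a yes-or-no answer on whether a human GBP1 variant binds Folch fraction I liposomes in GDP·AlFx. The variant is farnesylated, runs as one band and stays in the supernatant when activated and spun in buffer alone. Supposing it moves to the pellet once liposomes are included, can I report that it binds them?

Yes. Pelleting misleads when the activated protein sediments by itself. Wild-type farnesylated GBP1 does so, mostly forming free polymers beside Folch while coating brain polar lipid. Labs disagree on that preference, so anyone making coats should image their own. Your variant remains soluble when activated alone, which makes ordinary co-sedimentation a valid binding test.

Spin activated samples with and without liposomes side by side, then load equal proportions of pellet and supernatant on a gel. If the variant shifts into the pellet with liposomes, report that it binds them.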